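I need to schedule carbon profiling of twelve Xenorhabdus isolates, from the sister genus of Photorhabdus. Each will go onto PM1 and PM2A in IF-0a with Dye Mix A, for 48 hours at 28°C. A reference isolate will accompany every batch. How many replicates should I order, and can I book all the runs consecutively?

Drift between batches would worry most planners, but the reference isolate will reveal it.

My whole schedule, however, stakes every plate on a single fluid that I haven't tried with these bacteria. Replication reduces scatter, but it can't recover activity suppressed in all the replicates. I might buy seventy-two plates' worth of reproducible underestimates.

IF-0a reportedly inhibits Photorhabdus growth and respiration, and tested strains couldn't use inorganic nitrogen. With the mechanism unknown, I can only suspect the same of its relatives.

I'll order triplicates, but reserve the first week for a pilot. It will compare IF-0a with ammonium-free M9 salts at pH 6.8, holding cells and dye equal, with 20 mM mannose and 0.05% Casamino Acids in both. Equally strong colour means that I keep IF-0a. Weaker colour in IF-0a means adopting the Photorhabdus recipe: M9 with just the Casamino Acids for carbon plates, or just the mannose for any nitrogen plates. I'll confirm the remaining bookings after that.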